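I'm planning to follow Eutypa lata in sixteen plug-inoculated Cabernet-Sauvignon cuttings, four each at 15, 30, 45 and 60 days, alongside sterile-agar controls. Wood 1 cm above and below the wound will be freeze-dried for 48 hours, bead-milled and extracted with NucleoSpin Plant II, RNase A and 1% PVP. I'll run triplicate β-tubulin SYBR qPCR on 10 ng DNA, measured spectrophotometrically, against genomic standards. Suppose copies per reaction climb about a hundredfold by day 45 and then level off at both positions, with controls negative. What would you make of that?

β-tubulin is essentially a single-copy target, so you're counting fungal genomes in a fixed amount of mixed vine and fungal DNA. With the same extraction and 10 ng input throughout, that tracks how heavily colonized the sampled wood is. A hundredfold rise is between six and seven cycles, far more than the cycle or so that imperfect absorbance readings might contribute.

What I'd wonder about is whether the fixed input could itself create a plateau, since fungal DNA can't exceed the total. With a genome of roughly 55 Mb, 10 ng of pure Eutypa DNA would be roughly 170,000 copies. To hit that ceiling, though, the fungus would have to supply most of the DNA in the extract. Eutypa colonizes slowly, and wood a centimetre from the wound in a living cutting should still contain plenty of host DNA at six to eight weeks. So that's an unlikely explanation, and your standards will show how much headroom you have.

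I'd read it as real colonization, then. The fungus established on both sides of the wound, increased strongly until about day 45, and reached a roughly steady abundance at those positions. The negative controls support its having come from your inoculum. With four cuttings per date, a modest further rise could go unnoticed, and the front may well still be advancing along the stem, but at 1 cm the main build-up is over by about six weeks.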